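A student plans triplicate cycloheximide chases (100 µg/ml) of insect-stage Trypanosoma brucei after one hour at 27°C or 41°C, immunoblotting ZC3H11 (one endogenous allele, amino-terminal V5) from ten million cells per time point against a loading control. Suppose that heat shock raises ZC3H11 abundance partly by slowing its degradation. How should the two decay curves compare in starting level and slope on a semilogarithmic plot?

Let's follow the protein. During the first hour, synthesis and degradation set its abundance. Cycloheximide then stops the supply, so with each culture kept at its own temperature, the semilog slope reflects the degradation rate.

Could V5 alter that rate? An amino-terminal tag can change absolute half-life, but we have the same small tag at both temperatures. It would have to override the heat regulation itself to erase the difference, and nothing here suggests that.

Next we harvest and blot. Heated protein could enter a pellet, or phosphorylation could shift its band, either of which might resemble degradation. Lysing whole cells in SDS and counting all ZC3H11 bands keeps those forms in our total. The weaker 27°C signal will also reach background sooner, which shortens the usable curve without changing its slope, so we sample early and fit only measurable points.

We should see the 41°C curve start higher and fall less steeply, while the 27°C curve starts lower and drops faster. If we normalize each to time zero, both start at 100% and only the slopes differ. Since stabilization explains only part of the increase, the ratio of starting levels need not equal the ratio of half-lives.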